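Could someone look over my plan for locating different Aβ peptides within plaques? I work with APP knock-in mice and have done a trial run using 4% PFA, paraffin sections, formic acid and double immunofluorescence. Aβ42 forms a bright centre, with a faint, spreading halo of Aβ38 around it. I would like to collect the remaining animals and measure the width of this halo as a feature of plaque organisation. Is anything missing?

**Best answer:** What stands out is that your halo appeared after PFA and formic acid. In knock-in mice, that sequence can produce hazy Aβ38 around a fairly normal Aβ42 centre, whereas Bouin's or Davidson's fluid gives solid plaques. Human plaques survive similar processing, which makes this easy to overlook. Change the fixative before measuring anything.

1. Make Bouin's from saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid (15:5:1), bearing in mind that dried picric acid can explode. Alternatively, make Davidson's from 37% formaldehyde, 95% ethanol, glacial acetic acid and water (2:3:1:3).
2. Flush the circulation with saline or PBS and transfer the brain to fixative at once. Leave it for one day. About twenty times the tissue volume at room temperature is a reasonable start.
3. For several animals, keep one hemisphere in PFA. This is the control that tells you whether the halo depends on preparation.
4. Run the tissue through 70%, 80% and 90% ethanol, then absolute ethanol three times and xylene three times, with an hour per bath. Embed it and take sections of roughly 6 µm.
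5. Remove the wax and use 98% formic acid for four minutes. Don't substitute citrate autoclaving, which can leave Aβ42 barely visible without curing the haze.
6. Keep your double label and add an N-terminal Aβ stain. Check cores with thioflavin S on adjacent slides, skipping the acid.
7. Compare plaque borders and Aβ38 between hemispheres without touching the acquisition settings.

If the halo shows up only with PFA, don't present it as plaque organisation. Meanwhile, mark your trial images as possibly artefactual.

The support for this is qualitative and limited to NL-G-F and NL-F mice, with Davidson's established only for NL-G-F, so pilot it if your line differs. Both fluids compromise nucleic acids, so save separate tissue for sequencing.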